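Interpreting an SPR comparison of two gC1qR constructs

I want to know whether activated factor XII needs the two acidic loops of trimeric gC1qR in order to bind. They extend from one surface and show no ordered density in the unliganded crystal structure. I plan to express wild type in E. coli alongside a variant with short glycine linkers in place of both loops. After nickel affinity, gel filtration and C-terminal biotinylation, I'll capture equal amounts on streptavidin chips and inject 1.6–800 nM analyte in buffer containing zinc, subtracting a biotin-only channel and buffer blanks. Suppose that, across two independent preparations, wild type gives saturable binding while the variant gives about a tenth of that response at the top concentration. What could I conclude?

If the conclusion that the loops are needed proved wrong, the likeliest hidden cause would be a damaged variant. Equal capture measures mass on the chip, and neither reference subtraction nor buffer blanks reveal whether that mass is folded trimer. However, explaining a 90% loss this way requires most of the protein to be defective in both preparations. Disordered surface loops usually contribute little to core packing, and gel filtration would expose dissociation or aggregation. Provided the variant elutes as a trimer near wild type, this explanation is unlikely.

Removing acidic loops could also reduce nonspecific electrostatic attraction, which a biotin-only channel does not mimic. Yet saturable binding at submicromolar concentrations argues against weak, general sticking as the main signal, and charge or zinc-mediated contacts could well be part of the real interaction.

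The result would therefore support the conclusion that the loops, taken together, are needed for normal high-affinity binding of activated factor XII in this zinc-containing buffer. It would not show which loop matters or prove direct contact. Nor does a tenth of the response mean tenfold weaker affinity: if binding capacity is unchanged, it suggests a dissociation constant of very roughly 7 µM, beyond the range tested.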